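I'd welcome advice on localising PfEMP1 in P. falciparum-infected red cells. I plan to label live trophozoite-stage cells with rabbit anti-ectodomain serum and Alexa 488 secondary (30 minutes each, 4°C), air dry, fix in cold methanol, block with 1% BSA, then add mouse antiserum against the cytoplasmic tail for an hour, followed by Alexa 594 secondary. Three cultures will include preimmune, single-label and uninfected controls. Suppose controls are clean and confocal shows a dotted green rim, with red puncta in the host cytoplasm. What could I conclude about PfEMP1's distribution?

The first thing I would ask is whether the fixation suits these cells. Methanol fixation in ordinary cultured cells relies on the antigen precipitating in place, held by surrounding protein, and on its epitopes surviving denaturation. Red cells are fragile and lose lipid and some haemoglobin, so extraction is a fair concern. However, PfEMP1 is a large membrane protein anchored to the knob and membrane skeleton, and its internal pool sits in protein-rich compartments. Air drying followed by cold solvent is also routine for infected red cells.

Your order of steps protects the more vulnerable epitopes, because the folded ectodomain binds both antibodies before meeting methanol, and Alexa 488 tolerates that treatment. The tail is largely disordered and so depends less on folding. To overturn your reading, fixation would have to create discrete, specific puncta, whereas partial antigen loss would mainly dim them. Clear signal with clean controls argues against serious damage.

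Live labelling relies on an intact membrane and on the antigen staying put. Red cells do essentially no endocytosis under these conditions, and both the cold and the skeletal anchoring limit antibody-driven patching. Green confined to the rim also argues against leaky cells. The dots therefore probably reflect real clustering, although confocal imaging will not reliably resolve individual knobs.

You could conclude that PfEMP1 occupies two pools: one exposed in clusters on the red cell surface, consistent with knobs, and one in discrete structures in the host cytoplasm, most likely Maurer's clefts. Co-staining for SBP1 or MAHRP1 would confirm that identity. Weak red staining at the rim would not contradict this, since the surface pool can be small and its tails less accessible. The colours cannot give the proportion in each pool, because the sera differ and the tail antiserum may recognise more variants.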